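Dear student,

When does more sulfur mean a worse coating? Couple a thiol to a very thin chitosan film on gold, and excess reagent raises surface sulfur while the film thins, probably by displacement. Much of that sulfur sits on the metal, so the total exaggerates what is grafted.

Iron can deceive too. Nanoparticles treated with warm citric acid may shed iron into forms that scarcely warm in an alternating magnetic field. Divide the heat by all the iron present, and good particles look feeble. Both assays count correctly, but cannot tell what state the material is in. Now to your proposal.

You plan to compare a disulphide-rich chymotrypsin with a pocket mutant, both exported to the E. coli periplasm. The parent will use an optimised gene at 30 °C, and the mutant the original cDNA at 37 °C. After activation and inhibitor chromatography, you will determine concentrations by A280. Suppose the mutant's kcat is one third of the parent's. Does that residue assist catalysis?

Your concentration is also blind to state, and so will overstate the useful form wherever others accompany it. Damaged protease would be your misplaced sulfur. Since you divide by it, as with the iron, kcat would fall, and an innocent residue could take the blame.

You could not yet say. In enterokinase, a relative, changing codons and expression temperature can shift apparent kcat severalfold even after inhibitor chromatography, probably through folding. I only suspect this of your enzyme, so test it. Introduce the mutation into the parent's gene, express both at one temperature, and titrate active sites in independent preparations. A real catalytic defect should persist in Vmax per titrated site.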